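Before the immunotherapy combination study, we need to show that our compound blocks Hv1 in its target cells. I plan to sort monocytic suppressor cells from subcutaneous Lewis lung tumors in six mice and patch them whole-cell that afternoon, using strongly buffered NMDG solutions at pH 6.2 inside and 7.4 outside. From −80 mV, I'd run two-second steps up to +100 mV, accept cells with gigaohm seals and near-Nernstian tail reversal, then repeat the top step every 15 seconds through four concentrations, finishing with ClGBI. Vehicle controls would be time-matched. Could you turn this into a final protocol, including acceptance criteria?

Before fixing acceptance criteria, ask how large the signal will be beside the leak. NMDG removes competing currents, but a 2 GΩ seal still passes 50 pA at +100 mV. The rest cannot be reasoned out and rests on limited experimental evidence from these cells. They often give under 100 pA, leak drags their tail reversal toward zero, and they appear to withstand repeated long steps badly. A few pilot cells will show how your tails compare with leak.

Keep your solutions and holding potential, but use two-second ramps from −60 to +150 mV every 15 seconds, which reach strong activation only briefly. Fit leak between −60 and −30 mV on every sweep, subtract it, and measure near +145 mV. Require stable leak and baseline, current well above subtraction error, and a reversible positive threshold shift on acidifying the bath. Do not require a reversal potential. Spread the four concentrations across cells, finish with 200 µM ClGBI, and compare plateau inhibition with time-matched vehicle across mice.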